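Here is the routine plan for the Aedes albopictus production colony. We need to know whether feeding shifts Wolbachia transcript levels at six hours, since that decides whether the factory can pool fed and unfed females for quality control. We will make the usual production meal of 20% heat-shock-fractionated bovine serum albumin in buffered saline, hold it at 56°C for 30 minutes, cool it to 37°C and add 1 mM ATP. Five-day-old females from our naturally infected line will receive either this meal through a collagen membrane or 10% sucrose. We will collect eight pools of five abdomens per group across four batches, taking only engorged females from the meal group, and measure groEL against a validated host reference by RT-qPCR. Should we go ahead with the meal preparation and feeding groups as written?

My first concern is heating such concentrated albumin, since 56°C is near the range where it starts to unfold and aggregate. However, heat-shock-fractionated albumin has already survived heating, typically with stabilizers, and this is the meal the colony routinely takes. ATP goes in after cooling, so the feeding stimulant is spared.

Next I wonder whether albumin can stand in for blood. It lacks haem and much else, which would matter for a claim about natural blood feeding. Here the decision concerns factory females fed exactly this meal, so it is the right treatment. The same reasoning covers any trace contaminants in the albumin.

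Because groEL is a heat-shock gene, a 37°C meal might raise its expression independently of nutrition. Yet production females experience that warmth too, so any effect remaining at six hours belongs in the comparison. Sucrose-fed females likewise represent the unfed ones that would be pooled, and taking only engorged females stops nonfeeders from diluting a difference.

Could the measurement mislead me? Feeding changes many host transcripts, but the reference is validated, which I take to include these feeding states. Purified albumin brings essentially no vertebrate RNA into the abdomen. The ratio cannot separate more bacteria from more transcript per bacterium, but either would affect a quality-control reading based on it.

Finally, eight pools across four batches gives 8 ÷ 4 = 2 pools per group per batch, allowing comparison within batches. That should reveal a large, consistent shift, although a small one could remain unresolved.

Yes, I would go ahead with the meal and groups as written. I am confident they test the factory's question for groEL at six hours, though I cannot predict whether it will shift. My one precaution is to set the tolerable difference beforehand and pool only if the batch-adjusted confidence interval lies within it.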